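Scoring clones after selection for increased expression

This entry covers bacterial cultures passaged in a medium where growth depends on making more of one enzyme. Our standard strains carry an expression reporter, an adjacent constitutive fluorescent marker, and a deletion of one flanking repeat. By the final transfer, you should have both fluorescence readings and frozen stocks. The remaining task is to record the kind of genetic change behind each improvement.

1. Record an unchanged marker as "dosage unknown." Duplications still arise without the repeat, can outrun promoter mutations, and need not include a marker that provides no benefit.
2. Streak each culture and choose one bright and one ancestral-looking colony, because populations can be mixed. Limit unselected growth, which lets amplifications collapse.
3. Assay the selected gene itself by qPCR against a distant single-copy locus. This is the decisive step. Calculate ΔCt as target minus reference, and copies as 2^−(clone ΔCt − ancestor ΔCt). Efficiencies must be near 100%, and ancestral replicates set the single-copy limits.
4. Sequence each clone's promoter, because mutation and amplification can coexist.
5. Divide background-corrected fold expression by copies, using nonselective readings to avoid growth artifacts. In amplified clones, a value near one means dosage suffices, and a clearly larger value suggests an added mutation.
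6. Hold single-copy clones with ancestral promoters as unassigned, since the cause may lie further upstream or act in trans.
7. Verify boundaries by junction sequencing and promoter effects by reconstruction in the ancestor, because the earlier assays only imply them.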